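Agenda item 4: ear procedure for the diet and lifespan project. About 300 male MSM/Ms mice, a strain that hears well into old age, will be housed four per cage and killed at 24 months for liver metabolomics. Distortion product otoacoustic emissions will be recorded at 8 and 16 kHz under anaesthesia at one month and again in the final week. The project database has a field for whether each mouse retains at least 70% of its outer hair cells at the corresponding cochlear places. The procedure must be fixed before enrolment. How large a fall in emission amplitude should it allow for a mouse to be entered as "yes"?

Your database field describes surviving cells, whereas an emission measures how well those cells work and how well sound travels into and out of the ear. A cutoff would need the relationship between the two to hold across 23 months and across diets.

Comparing each mouse with itself removes stable individual differences, and consistent probe calibration and body temperature can limit recording variation. Choosing a strain that hears well also makes early, severe degeneration less of a concern. However, the old ear still differs from the young one in more than cell number. The stria vascularis may supply a lower driving voltage, the middle ear may transmit less well, and surviving hair cells may have damaged bundles or weaker motility. Any of these could reduce emissions with nearly every cell present. Diet might affect them too, creating an apparent difference in cell survival between your groups.

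The error can also run the other way. Emissions arise from a stretch of cochlea, and at higher stimulus levels the remaining cells can sustain a substantial response despite patchy loss. A small fall therefore does not guarantee 70% survival, and 70% of the amplitude, a fall of about 3 dB, has no special anatomical meaning. Your control diet group would not expose either error, because it ages too and is measured the same way.

What settles this is that the mice are already being killed within a week of the final recording. Removing the cochleae after the liver is frozen will not compromise metabolomics. Counting is real work for 300 animals, but fixed tissue can wait, and missing cells leave recognizable gaps in the three rows.

Do not specify an allowable fall; I am confident that none can reliably establish this field. Fix the cochleae immediately after liver collection, count outer hair cells at the mapped 8 and 16 kHz places, and enter "yes" when at least 70% of cell positions are occupied at both. Record emission changes separately as a measure of function.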